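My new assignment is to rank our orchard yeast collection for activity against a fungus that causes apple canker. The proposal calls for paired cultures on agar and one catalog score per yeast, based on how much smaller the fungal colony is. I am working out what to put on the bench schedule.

I should replate the fungus as well as measure it. With ash dieback, moderate inhibition doesn't predict regrowth, and if canker behaves similarly, size alone would bury useful yeasts. I'll use two strains and a non-antagonistic control, transfer equal plugs to fresh agar, and score two-week regrowth against untreated fungus. Zeros get retested with washed, yeast-free mycelium, since they would mislead if carryover suppresses growth. If confirmed killing follows inhibition, or everything recovers normally, I'll rank on inhibition above the non-antagonist's. Otherwise, the catalog gets both scores for each strain.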